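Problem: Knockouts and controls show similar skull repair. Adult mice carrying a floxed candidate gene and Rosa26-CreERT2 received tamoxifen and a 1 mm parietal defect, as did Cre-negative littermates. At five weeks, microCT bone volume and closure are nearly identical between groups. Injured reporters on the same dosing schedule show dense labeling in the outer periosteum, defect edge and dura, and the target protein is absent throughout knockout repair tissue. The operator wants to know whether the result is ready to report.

A flat microCT result can mislead when deletion reaches only some of the repairing tissues. The dural surface makes more than half of the new bone in such defects, so a driver that spares it, such as SMA-CreERT2, can cause a substantial local loss with little change in the total. That situation calls for tracing each site separately on sections.

Here, labeling covers all three sites and the protein is gone throughout. There is no untargeted compartment to mask a loss, so keep microCT as the primary outcome and finish the ordinary analysis.

1. Confirm sample identities. Match scans to genotypes and dosing records, since mislabeled animals pull group means together.
2. Review the surgical notes. Apply only the exclusions set in advance, such as an oversized hole or torn dura, and do so blind to genotype.
3. Check scan consistency. Voxel size, calibration, reconstruction settings and bone threshold should be the same for every skull.
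4. Check the measured region. Align the skulls and center a region of fixed size on each defect, with enough margin to capture growth on the adjoining surfaces. Avoid including distant old bone, which shrinks percentage differences.
5. Compare bone volume and closure between genotypes. Treat each mouse as one observation, and account for sex or surgery day if the design requires it.
6. Read each confidence interval against the smallest effect that would matter. If it excludes that effect, report that deletion caused no substantial change in overall repair at five weeks. If it is wide, report the result as inconclusive and use the observed variation to plan a larger cohort.

Include the reporter images and protein staining in the report, so readers can see how far the deletion extended. Limit the conclusion to the age, defect size and time point tested. Site-by-site histology is not needed to answer this question.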